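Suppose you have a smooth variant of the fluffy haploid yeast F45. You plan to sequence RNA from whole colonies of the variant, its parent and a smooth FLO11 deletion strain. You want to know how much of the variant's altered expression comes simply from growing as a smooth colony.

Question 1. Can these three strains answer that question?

The only smooth control here is flo11Δ, and it would make smoothness seem responsible for too much. In F45, deleting FLO11 changes expression substantially, repressing TEC1, MGA1 and FLO10. Deleting the cell wall gene CIS3 also gives smooth colonies, yet changes expression little. Visible smoothness is therefore not enough to produce much of the flo11Δ response, and the design needs cis3Δ.

Question 2. How should you run the experiment?

Make two independent isolates of each deletion in the parent. Grow them beside the parent and variant for four days on YPD plates with 2% glucose, and confirm that the deletions are smooth. Sequence replicate whole-colony samples and calculate fold changes against the parent from the same batch. If the variant has an extra chromosome, leave it out of normalization and halve its expression values.

Next, compare the sizes of the changes in the variant's most strongly responding genes, since genome-wide correlation can make the two controls look equally good. Changes of similar size and direction in every smooth strain are candidate effects of smoothness. Describe those shared only with flo11Δ as reproduced by FLO11 deletion.

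With another background or medium, first compare the strains by replicated RT-qPCR for FLO11, TEC1, MGA1, FLO10 and your genes of interest. Replace cis3Δ if it stays fluffy or loses most FLO11 expression.

Question 3. Why do the deletions differ, and does the reason alter the plan?

The reason is unsettled. Loss of Flo11 might feed back on morphology signaling, or lost adhesion might change how cells pack and obtain nutrients and oxygen. If packing is responsible, cis3Δ could understate the contribution of internal architecture. Both deletions also keep irregular edges, so neither covers every aspect of shape. These limits affect the wording of your conclusion, but the design stays the same. Base the estimate on cis3Δ and call it the effect of visible smoothness.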